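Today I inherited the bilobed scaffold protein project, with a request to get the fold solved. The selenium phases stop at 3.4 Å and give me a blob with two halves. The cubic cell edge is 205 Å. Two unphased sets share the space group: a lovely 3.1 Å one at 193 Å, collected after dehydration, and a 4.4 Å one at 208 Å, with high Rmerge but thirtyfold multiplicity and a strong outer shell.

I will average with the 208 Å crystal first, because it is only 1.5% away, and its multiplicity inflates Rmerge. The lovely one has contracted nearly 6%, so its lobes may have twisted, and refining one operator inside my crude mask could never fix that. Once the map improves, I will use each lobe's density as its own molecular-replacement model against the 3.1 Å data. This ordering is a thinly tested rule of thumb, so I want to see new secondary structure before moving on.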